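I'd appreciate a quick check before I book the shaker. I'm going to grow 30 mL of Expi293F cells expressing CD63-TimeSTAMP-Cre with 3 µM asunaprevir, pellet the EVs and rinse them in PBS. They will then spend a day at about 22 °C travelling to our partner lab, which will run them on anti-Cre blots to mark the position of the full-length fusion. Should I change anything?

Your plan suits its purpose. People run into trouble when they make these EVs in asunaprevir and expect rinsing to liberate Cre, since it remains attached to CD63. Your partners need a full-length marker, so attached Cre is exactly what you should send. The drug gives them intact fusion with hardly any free band, and a day at 22 °C will not advance cleavage. Add the 3 µM asunaprevir at transfection, collect after about two days, then rinse and ship.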